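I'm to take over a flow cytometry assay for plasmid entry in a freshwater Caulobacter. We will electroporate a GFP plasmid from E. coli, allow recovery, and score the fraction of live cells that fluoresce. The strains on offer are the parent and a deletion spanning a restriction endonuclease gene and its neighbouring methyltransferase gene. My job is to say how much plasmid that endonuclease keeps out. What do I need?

A cell turns green only if the plasmid survives every barrier in it, so my ratio isolates one endonuclease only if the other barriers stay equal. They might not. Losing a methyltransferase can derepress a methylation-dependent nuclease, and a cytometer would register that loss of plasmid just as plates would.

I therefore need independent plasmid preps from the deletion strain, the parent and E. coli, delivered in equal amounts to the deletion strain. Similar green fractions would mean that it is probably adequate for this reporter. A clear advantage for its own plasmid over the parent's would suggest methylation-dependent restriction. A deficit confined to E. coli plasmid could also mean another restriction–modification system.

If a barrier shows up, I'll grow competent cells with the methyltransferase expressed, beside an empty-vector control, and look for rescue of methylated plasmid. For the measurement itself, I'll then delete just the endonuclease and divide that strain's green fraction by the parent's, using E. coli plasmid with unprotected sites. Parent-derived plasmid will be my control, with an expected ratio near one.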